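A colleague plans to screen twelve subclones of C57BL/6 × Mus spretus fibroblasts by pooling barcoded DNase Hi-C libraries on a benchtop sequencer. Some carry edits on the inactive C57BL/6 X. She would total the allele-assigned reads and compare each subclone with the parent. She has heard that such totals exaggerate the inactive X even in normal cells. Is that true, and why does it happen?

Yes, they exaggerate it by roughly 10–20%. The surplus comes from pairs within the chromosome, although why those favor the inactive X remains unexplained. Edited subclones can show more of it than their parent, perhaps through folding or perhaps through clone or library properties, so her comparison may flag normal cells.

Counting only pairs between chromosomes brings balanced cells within a few percent of 1. She should use those pairs, divide each library's C57BL/6-to-spretus ratio on the X by its genome-wide ratio, and check genomic DNA before rejecting any subclone.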